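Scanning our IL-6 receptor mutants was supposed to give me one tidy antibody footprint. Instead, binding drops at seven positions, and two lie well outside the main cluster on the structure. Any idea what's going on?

The five clustered positions are probably your footprint, with the two outliers reducing binding indirectly. I'd check these causes in order:

1. They impair folding or expression, especially if they are buried or involve cysteine, glycine, proline or a glycosylation site. Normalize to surface expression and stain with a noncompeting conformational antibody. If that drops too, try gentler substitutions.

2. They alter domain orientation. Suspect this near a domain interface, and check IL-6 binding.

3. The clones or numbering are wrong. Resequence both and check for a signal peptide offset against the structure.

Measure the distances too, since a real footprint can span about 30 Å. If both outliers are exposed, pass the controls and still weaken binding in a titration, use HDX-MS or a Fab complex structure to investigate them.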